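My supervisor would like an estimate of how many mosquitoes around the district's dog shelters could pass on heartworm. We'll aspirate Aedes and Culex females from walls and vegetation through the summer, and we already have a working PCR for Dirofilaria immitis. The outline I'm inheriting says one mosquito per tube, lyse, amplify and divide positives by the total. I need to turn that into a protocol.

A positive tube can arise in several ways. A mosquito biting an infected dog takes in microfilariae. In a suitable host, these develop in the Malpighian tubules, and infective larvae eventually travel to the head and mouthparts. PCR detects all of these stages, including worms swallowed an hour ago. In blood-feeding insects, whole-body testing can thus overstate infection. I don't know how large the effect would be in our catch, so I'll build in a comparison.

1. I'll identify each female, record the site, and score her as unfed, blood-fed or gravid before storing her in 95% ethanol at 4 °C.
2. I'll split the abdomen from the head and thorax, keeping the proboscis attached. This matters most, because I can't recover the location of the DNA after lysis. Every specimen gets its own blade and dish, and I'll rinse the forceps after more than three minutes in 10% bleach.
3. For an initial set spanning both genera and all feeding states, I'll extract and amplify both portions separately, with blanks. A mosquito gene will show whether negative extracts can amplify.
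4. I'll tabulate the results against feeding state. If abdomen-only positives belong mostly to fed females, while head-and-thorax positives show no such link, my first choice for the remaining catch will be head and thorax alone.
5. If the front portions also tend to be positive after feeding, I'll try setting aside freshly fed females and look at the table again.
6. If abdomen-only positives are plentiful even without visible blood, I'll dissect fresh specimens to look for developing larvae.
7. Since my supervisor cares about transmission, I'll also dissect fresh heads and mouthparts from positive sites for infective larvae.

My report will give the proportion with heartworm DNA by species and body part, and will reserve "infective" for mosquitoes in which we see those larvae.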